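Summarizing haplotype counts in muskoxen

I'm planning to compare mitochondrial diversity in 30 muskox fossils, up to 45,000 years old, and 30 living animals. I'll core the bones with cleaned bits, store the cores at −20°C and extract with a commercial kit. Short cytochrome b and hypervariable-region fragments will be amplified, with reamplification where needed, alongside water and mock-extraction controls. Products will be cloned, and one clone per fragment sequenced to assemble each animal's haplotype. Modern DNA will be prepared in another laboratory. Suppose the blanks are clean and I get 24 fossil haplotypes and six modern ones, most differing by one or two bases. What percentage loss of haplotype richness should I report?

You should not report a percentage from these data. The arithmetic gives (24 − 6)/24, or 75%, but the fossil count is probably inflated.

Ancient DNA contains deaminated cytosines, which are read as C-to-T or G-to-A changes. Each clone descends from a single molecule, so sequencing only one records its damage, plus any polymerase errors, as the animal's true sequence. Reamplification adds further errors. Across several fragments, one or two false bases per fossil are quite plausible, and that is exactly the amount separating most of your haplotypes. Modern DNA has far less damage, so the bias pushes towards an apparent loss. Clean blanks cannot detect it.

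Amplify each fragment at least twice independently from the extract, sequence several clones per product, and accept only variants that recur across amplifications. Uracil-DNA glycosylase treatment will also help. Then recount, comparing fossils of similar age, since pooling 45,000 years also raises richness relative to a single living sample. Diversity may really have declined, but these counts cannot establish by how much.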